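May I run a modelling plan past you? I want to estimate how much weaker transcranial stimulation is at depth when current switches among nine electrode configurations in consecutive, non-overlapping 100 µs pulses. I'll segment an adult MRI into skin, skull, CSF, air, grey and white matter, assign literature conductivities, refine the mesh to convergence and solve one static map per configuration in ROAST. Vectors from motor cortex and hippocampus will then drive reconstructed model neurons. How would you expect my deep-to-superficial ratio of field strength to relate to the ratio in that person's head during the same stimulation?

Your solver treats tissue as a resistor, although it also stores charge. That would matter if charging occupied much of each pulse and differed substantially between your targets. At the relevant kilohertz frequencies, brain relaxation times are roughly one to ten microseconds, well short of 100 µs. Skin and electrode interfaces charge more slowly, but with a current-controlled stimulator within its voltage limit, that mainly changes the voltage required. Any change in scalp shunting affects both targets and largely cancels in the ratio.

The idle electrodes and their gel also conduct, offering extra paths along the scalp. Small, separate, disconnected contacts should perturb the field only locally. It would take gel bridges, large pads or grounded idle channels to reshape it substantially.

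I would expect your ratio to approximate the real one, with no large systematic error from the rapid switching. As a rough estimate, allow a few tens of percent, mostly from assumed conductivities and skull and CSF segmentation. Since the pulses don't overlap, one static map per configuration is appropriate. Feed the vectors to your neurons in their actual sequence, and report field and response ratios separately, since membranes integrate across pulses.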